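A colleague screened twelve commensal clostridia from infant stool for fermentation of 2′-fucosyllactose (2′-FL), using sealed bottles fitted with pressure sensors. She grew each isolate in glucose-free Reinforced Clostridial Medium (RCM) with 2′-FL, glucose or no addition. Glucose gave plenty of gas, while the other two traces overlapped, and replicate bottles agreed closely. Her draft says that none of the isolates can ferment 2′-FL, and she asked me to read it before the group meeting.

The traces show that 2′-FL gave no extra gas in RCM. For now, each isolate should be called undetermined, because the basal medium can hide oligosaccharide use. *Clostridium perfringens* can look inactive on 2′-FL in RCM yet consume it in yeast-Casitone medium. Replicate bottles share that bias, and glucose cannot expose it because 2′-FL needs additional enzymes or transporters.

I recommended the following steps, of which the first two matter most.

1. Run RCM alongside yeast-Casitone medium, which is YCFA without fatty acids, using 1% 2′-FL. Give each medium no-sugar, glucose and uninoculated bottles, and include a known user.
2. Test the 48-hour supernatants for remaining sugar, whatever the pressure. Use thin-layer chromatography beside uninoculated medium and standards of 2′-FL, lactose and fucose. Accumulation of both products shows only cleavage, whereas fucose alone fits use of the lactose portion.
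3. Follow turbidity throughout, since some strains lag and some fermentations release little gas. Within each medium, subtract the no-sugar curve area from the 2′-FL area and compare the difference with replicate scatter.
4. Compare acetate and butyrate with the no-sugar bottles.
5. Search remaining negatives for an intact GH95 fucosidase gene. Before trying further media, check for both a secretion signal peptide and a fucosyllactose transporter with its binding protein. GH95 with either feature makes the medium a suspect, but an intracellular enzyme without the transporter does not.

She can report a user wherever sugar loss accompanies extra growth or fermentation, giving the medium and extent. If 2′-FL stays intact across media while the known user consumes it, she should write "use not detected" and list the conditions.

Evidence for this masking is narrow and its cause is unknown, so her isolates may still be negative. The parallel bottles will test that.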